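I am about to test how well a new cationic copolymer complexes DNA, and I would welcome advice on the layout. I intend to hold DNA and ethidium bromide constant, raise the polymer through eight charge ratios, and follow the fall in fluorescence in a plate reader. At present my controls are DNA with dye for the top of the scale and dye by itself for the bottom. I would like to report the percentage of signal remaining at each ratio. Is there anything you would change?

Above all, give each of the eight ratios its own blank, containing that amount of polymer plus dye and no DNA. Keep buffer, timing and any heating identical, and read everything together.

Dye by itself may not be the bottom of your scale, because some polymers quench ethidium directly. Limited evidence puts the loss near one quarter for PNIPAm-PEG-polylysine copolymers, and yours must be measured. Where this happens, a sample can match the dye control while appreciable DNA is still open to the dye.

Calculate the remaining percentage as 100 × (sample − its polymer blank)/(DNA with dye − dye by itself). Also compare each polymer blank with dye by itself. If they agree within error at all eight concentrations, your original layout suffices. If the blanks are lower, that layout would exaggerate exclusion, most seriously where background is high and little signal remains.

Look for a plateau, and present the values as approximate relative dye accessibility. Support binding with a gel shift, and judge compactness separately by light scattering.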